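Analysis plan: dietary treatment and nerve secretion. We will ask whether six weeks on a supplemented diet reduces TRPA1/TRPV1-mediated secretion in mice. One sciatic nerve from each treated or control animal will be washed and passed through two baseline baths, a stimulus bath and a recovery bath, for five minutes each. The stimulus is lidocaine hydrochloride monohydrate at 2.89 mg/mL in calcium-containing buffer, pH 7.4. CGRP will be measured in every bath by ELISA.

The outcome will be stimulus-bath CGRP minus CGRP in the second baseline bath, compared between diets by a Mann–Whitney test. This comparison would be unreliable at 30 mM lidocaine, where normal nerves secrete less and channel-independent release, partly driven by stored calcium, masks channel loss. Our recipe gives 10 mM, at which nearly all evoked release requires both channels. No adjustment is therefore needed. A lower response in supplemented mice will be reported as reduced channel-mediated secretion, without assigning it to either channel individually.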